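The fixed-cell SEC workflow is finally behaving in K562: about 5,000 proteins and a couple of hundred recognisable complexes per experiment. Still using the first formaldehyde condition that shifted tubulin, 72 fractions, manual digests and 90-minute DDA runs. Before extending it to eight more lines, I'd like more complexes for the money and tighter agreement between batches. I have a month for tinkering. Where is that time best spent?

I'd spend most of the month on short DIA runs and plate-based digestion, after a quick fixation titration. Your 72 runs consume 108 hours of gradient, and cutting that pays for replicates.

- In week one, try roughly 0.1, 0.25, 0.5, 1, 3 and 6% formaldehyde at fixed cell density, time, temperature and quench. Tubulin is a poor proxy for other complexes, so blot pooled fractions for nuclear, mitochondrial (both membrane and matrix) and cytosolic examples. Choose the condition that preserves most without losing soluble yield or filling the void. Complexes in or facing the matrix, such as the small mitoribosomal subunit and Complex I, may crosslink too poorly to survive SDS even at 6%. If they stay monomeric and you need them, use a native separation.
- In week two, compare 20 to 30 minute DIA with DDA on existing digests. Fewer missing values should give cleaner profiles in about a third of the time. If your instrument is too slow for that, try 45 minutes.
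- In week three, move to 96-well SP3 or S-Trap digestion with master mixes, a spiked protein standard and a pooled control on each plate.
- In week four, run two independent batches from culture onwards, scoring profile agreement and CORUM recovery at a fixed false discovery rate.

Before reducing fraction numbers, merge neighbouring fractions in your existing data and rescore. If 36 perform nearly as well, halve the count and put the savings into three replicates per line.

For the expansion, use fresh methanol-free formaldehyde, spread each line's replicates across batches, and include an aliquot of one large fixed K562 preparation in every batch for alignment.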